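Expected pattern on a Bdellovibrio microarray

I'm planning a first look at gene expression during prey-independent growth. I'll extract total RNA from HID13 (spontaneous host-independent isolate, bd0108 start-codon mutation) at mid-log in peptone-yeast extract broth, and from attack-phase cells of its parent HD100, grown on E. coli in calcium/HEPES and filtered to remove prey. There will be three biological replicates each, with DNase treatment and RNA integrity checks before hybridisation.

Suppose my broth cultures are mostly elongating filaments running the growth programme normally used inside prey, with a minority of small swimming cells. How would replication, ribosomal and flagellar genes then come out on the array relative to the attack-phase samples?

The detail to notice is that your HID13 cultures are mixed. The small swimmers probably express an attack-phase-like programme, so some of the RNA in your growth samples will resemble your reference. However, cells contribute to the array in proportion to their RNA content, and a growing filament contains several times as much RNA as a small, non-replicating swimmer. As a rough illustration, if swimmers make up 20% of cells and each has a fifth of a filament's RNA, they supply only about 5% of the total.

That would barely affect genes induced during growth. It would limit the apparent repression of strictly attack-phase genes, to roughly twentyfold in this example, if the swimmers express them at the same level as HD100. The mixture therefore softens the largest decreases without changing their direction.

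Replication genes should come out higher in HID13, including dnaA, the DNA polymerase III subunits and gyrase, because the filaments are copying their chromosomes and attack-phase cells are not. Ribosomal protein genes and translation factors should also be higher, probably as a conspicuous, coordinated block. This applies to their messenger RNAs. Any probes for rRNA itself will tell you little, since rRNA dominates both total RNA preparations.

Flagellar genes should mostly come out lower in HID13, particularly the strongly expressed attack-phase flagellins, along with many chemotaxis genes. They should remain detectable, thanks to the swimmers and to mature filaments assembling flagella for their progeny. Early assembly genes, such as those for the basal body, may change less than the flagellins.

Relative to attack phase, then, expect replication and ribosomal protein genes to be up, and flagellar genes to be broadly down but still expressed.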